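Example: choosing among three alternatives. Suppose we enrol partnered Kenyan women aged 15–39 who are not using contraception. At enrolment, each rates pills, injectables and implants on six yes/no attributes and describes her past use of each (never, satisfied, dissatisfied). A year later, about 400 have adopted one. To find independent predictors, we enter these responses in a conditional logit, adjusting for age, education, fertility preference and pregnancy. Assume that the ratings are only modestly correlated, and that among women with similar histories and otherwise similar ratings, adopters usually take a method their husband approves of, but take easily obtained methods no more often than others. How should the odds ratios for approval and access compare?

A conditional logit compares the three methods within each woman, asking whether the one she adopted differs in its ratings from the two she passed over. Age, education, fertility preference and pregnancy are constant across her options, so they contribute only through interactions with method or ratings.

One concern is that approval could stand in for satisfactory past use or another favourable attribute. However, these are in the model, the ratings are only modestly correlated, and the stated pattern already holds among women with similar histories and ratings. Adjustment should therefore preserve it.

A second concern is that women who rate all three methods alike on an attribute provide no direct contrast for it. If most consider all three easy to obtain, the access estimate will be imprecise. That would widen its interval without creating a systematic association, and only near-uniform ratings would leave 400 adopters uninformative.

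The odds ratio for husband's approval should be clearly above 1, while that for access should be near 1, with an interval probably including it. Approval is thus the stronger independent predictor of which method adopters choose. This does not show whether access affects the decision to adopt at all.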